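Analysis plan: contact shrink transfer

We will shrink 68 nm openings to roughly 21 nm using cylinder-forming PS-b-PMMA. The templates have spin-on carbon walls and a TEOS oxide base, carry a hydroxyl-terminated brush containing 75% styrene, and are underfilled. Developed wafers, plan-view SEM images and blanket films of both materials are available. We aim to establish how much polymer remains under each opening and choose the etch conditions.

The etch budget will rest on measured residue, because brush thickness alone could underestimate it roughly tenfold. A styrene-rich brush can make carbon PS-wetting yet leave oxide PMMA-wetting. PMMA then coats the floor separately from the cylinder, and the attached PS blocks form an intervening plug that acetic acid cannot remove.

1. We will prepare carbon and TEOS coupons, each with and without brush, using the device wafers' grafting bake.

2. We will apply lamellar PS-b-PMMA at 1.25 times its period L0, anneal, and inspect optically. Symmetric wetting favors thicknesses of nL0 and asymmetric wetting favors (n + 1/2)L0, where n is an integer. With PS at the free surface, islands indicate PS wetting and holes indicate PMMA wetting. Bare oxide will be the PMMA-wetting reference, since hot anneals bring the free surface near neutrality.

3. We will interpret wall and floor together. PS-wetting carbon with PMMA-wetting TEOS predicts a plug tens of nanometers thick. A neutral or PS-wetting floor should leave little, but that expectation comes from simulation, so any retuned floor will also be sectioned. We will make no prediction if the walls prefer PMMA.

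4. We will measure from pore bottom to oxide by cross-sectional TEM after PMMA removal. This is the deciding measurement, since plugged holes can look open in plan view.

5. We will set the directional oxygen etch time to residue thickness, including brush, divided by the in-hole etch rate, plus overetch. We will confirm that enough mask will remain before proceeding to the fluorocarbon oxide etch.

6. We will strip the mask and record hole opening and diameter in the oxide. A thick plug is acceptable if the contacts open at the target size.

Any change in geometry, fill level or grafting conditions will require a new residue measurement.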